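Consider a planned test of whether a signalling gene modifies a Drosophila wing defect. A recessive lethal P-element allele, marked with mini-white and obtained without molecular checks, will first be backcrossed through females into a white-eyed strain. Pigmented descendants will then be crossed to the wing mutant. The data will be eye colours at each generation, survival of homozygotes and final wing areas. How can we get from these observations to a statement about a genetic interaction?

Maintain each eye shade as its own line, and choose the line for the wing cross by a PCR spanning the transposon–gene junction. The reason follows from how pigmented offspring arise.

1. Call the intended insertion A. Suppose its chromosome also carries insertion B, with recombination fraction r between them. Such an arrangement is known from one stock, though its prevalence is not.
2. A heterozygous mother transmits both insertions with probability (1 − r)/2 and neither with the same probability. She transmits A alone or B alone with probability r/2 each.
3. Any insertion gives pigment, so, with equal survival, a fraction (1 + r)/2 of offspring are pigmented. Of these, r/(1 + r) lack A. Pooling them therefore produces a mixed line.
4. Shade depends on insertion site. B can be darker than A, in which case favouring red eyes can eliminate A. The reverse order is possible too, so favouring pale eyes is no solution.
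5. Both insertions can be homozygous lethal. Dead homozygotes then fit either line equally well.
6. A line with B alone can have more target mRNA than wild type, for reasons that remain unknown. Its wings could neither establish an interaction with A nor provide a neutral baseline.
7. One primer in the transposon and another in the flanking gene give the expected product only when A is present. This observation distinguishes the lines.

In practice, backcross carrier females for six or more generations, separating shades among flies matched for age and sex. Test single flies with the junction reaction, a transposon-internal reaction and a genomic control, including the original and recipient strains.

When r is small, A and B tend to stay together, so try copy-number measurement or mapping if the interaction claim requires excluding B. Make the wing cross with the junction-positive line, and compare its carrier offspring with their non-carrier siblings.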